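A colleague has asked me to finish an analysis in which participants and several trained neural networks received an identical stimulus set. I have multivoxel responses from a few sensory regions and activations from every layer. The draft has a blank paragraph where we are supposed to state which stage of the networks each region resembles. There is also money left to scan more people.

Before spending anything, I need to separate two reasons an assignment might be uncertain. One is who we scanned. The other is how I define resemblance, and no amount of resampling under one definition exposes that.

I'll therefore choose layers twice. Cross-validated regression reweights units to predict voxels, so it can overlook irrelevant features. Representational similarity analysis compares stimulus-by-stimulus dissimilarities without reweighting, so those features hurt a layer's score.

After scaling each chosen layer from zero for the first to one for the last and averaging over participants, I want three correlations across network-region pairs. Two compare independent halves of the sample, once per metric. The third compares the metrics with each other.

If the halves disagree, we have noise, and more scanning could help. If the halves agree closely and the third correlation is much lower, extra participants are unlikely to close the gap. I can't know which applies until I look.

The blank paragraph gets whatever holds both ways. That might be a regional ordering, tested under each metric, with no particular layer named.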